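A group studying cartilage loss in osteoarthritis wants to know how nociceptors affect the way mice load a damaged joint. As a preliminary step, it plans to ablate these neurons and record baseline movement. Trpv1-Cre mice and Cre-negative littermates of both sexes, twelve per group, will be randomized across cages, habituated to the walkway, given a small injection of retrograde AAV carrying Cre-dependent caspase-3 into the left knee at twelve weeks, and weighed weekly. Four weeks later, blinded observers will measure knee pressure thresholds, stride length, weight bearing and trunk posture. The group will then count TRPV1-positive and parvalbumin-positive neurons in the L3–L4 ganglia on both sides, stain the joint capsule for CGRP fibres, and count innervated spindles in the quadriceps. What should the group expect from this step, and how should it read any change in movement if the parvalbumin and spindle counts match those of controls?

The likeliest result is fewer CGRP fibres in the left capsule, a higher knee pressure threshold and little change in ordinary walking, since a healthy joint generates little nociceptive input. The fall in TRPV1-positive cell counts may be slight because knee afferents are a small share of the L3–L4 ganglia. Some CGRP fibres should also remain, as not all express TRPV1 or will take up virus.

One apparent danger is that Trpv1-Cre labels a broad developmental lineage. However, a virus delivered at twelve weeks responds to Cre present in the adult, so earlier expression should not expose those additional neurons to caspase. Leakage into the quadriceps is possible, but spindle afferents should lack Cre, and the parvalbumin and spindle counts check for their loss. Injection injury and capsid inflammation are shared with Cre-negative littermates, while habituation, blinding and weekly weights address the main behavioural confounders.

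The targeted neurons themselves do more than signal pain. They feed spinal reflex circuits that influence muscle activity, and they release peptides acting on joint vessels and synovium. Removing them could therefore alter stance or stride with every proprioceptor intact. Their death could also provoke a local ganglion response absent from controls, although four weeks should allow much of it to settle. Matching counts would argue against proprioceptor destruction, but would not establish that proprioceptive circuits function normally. A movement change is thus plausible, though less likely than none.

The group should proceed as designed. If capsule staining confirms denervation and the parvalbumin and spindle counts match controls, altered movement is best read as a consequence of removing TRPV1-expressing knee afferents from an undamaged joint, with the mechanism still open. It should be attributed neither to pain relief nor to off-target proprioceptor loss, and it becomes the baseline against which later changes in loading of the arthritic knee are judged.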